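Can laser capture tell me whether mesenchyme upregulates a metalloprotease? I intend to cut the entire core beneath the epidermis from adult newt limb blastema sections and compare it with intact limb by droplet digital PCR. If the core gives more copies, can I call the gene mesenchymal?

Not yet, because your captured core includes vessels. In adult newts, nucleated red cells pile up in blastema vessels and carry metalloprotease transcripts, so the extra copies could be theirs. That connection to enrichment is established only for the red cell marker Newtic1, and findings vary among labs, so check your own gene. Assay purified erythrocytes, then locate the target in neighboring sections from the same stage, with red cells and vessel walls identified. Until you see where it lies, write "enriched in the blastema core, with erythrocytes a possible source."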